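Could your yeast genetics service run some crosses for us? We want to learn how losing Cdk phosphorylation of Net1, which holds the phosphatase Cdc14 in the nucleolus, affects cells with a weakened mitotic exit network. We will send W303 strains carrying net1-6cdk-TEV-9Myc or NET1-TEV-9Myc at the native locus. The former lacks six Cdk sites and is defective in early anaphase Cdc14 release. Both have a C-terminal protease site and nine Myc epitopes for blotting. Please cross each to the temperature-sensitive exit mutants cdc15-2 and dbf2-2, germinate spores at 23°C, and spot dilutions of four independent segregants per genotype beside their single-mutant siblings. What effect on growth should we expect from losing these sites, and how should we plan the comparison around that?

The natural prediction is that losing these sites will worsen both exit mutants. Early Cdc14 release helps activate the mitotic exit network, so removing it should lower the temperature at which cdc15-2 and dbf2-2 fail. To attribute such a result to phosphorylation, though, you must assume that the tagged protein otherwise behaves like normal Net1, and nothing you describe establishes that.

Suppose it does not. Nine Myc epitopes and a protease site could alter Net1 abundance, its grip on Cdc14, or its response to the exit kinases. From what I know of this protein, Dbf2 promotes release partly by phosphorylating Net1, and reduced Net1 function can bypass the exit network. A tag that hinders release could therefore turn a mild site defect into severe sickness, while one that loosens binding could hide it. Neither need show in otherwise healthy cells.

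Your matched tagged control helps, since comparing its double mutants with their untagged cdc15-2 or dbf2-2 siblings reveals what the tag does alone. It cannot reveal a defect that needs both the tag and the missing sites, because every net1-6cdk spore inherits both. That seems a credible risk when both changes sit in one protein and the assay deliberately puts its regulation near a threshold.

Background modifiers worry me less, because four independent segregants should expose them. Germination at 23°C is also sensible, and tetrad analysis will show whether a genotype fails to appear.

As for the expected size, early release is transient and dispensable for viability, and other mutants that block it, such as slk19, have additional functions that may inflate their genetic interactions. I therefore expect loss of the sites alone to cause little or only modest extra temperature sensitivity, even if the tagged doubles look sick. I hold that prediction with moderate confidence at best.

We can do the crosses, but please include untagged net1-6cdk at the native locus, or let us remove the tag. We would spot tagged and untagged sets together from 23°C to 37°C in small steps, and base the conclusion on the untagged comparison.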